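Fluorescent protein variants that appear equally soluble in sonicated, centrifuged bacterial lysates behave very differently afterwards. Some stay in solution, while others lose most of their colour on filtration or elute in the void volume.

The likeliest explanation is that some of the "soluble" protein is suspended aggregate. Sonication can break inclusion bodies into particles small enough to survive a routine spin, and these can contain folded, fluorescent protein. They count as soluble until they meet a filter or column.

The causes to consider, in order, are these:

1. Aggregates were present from the start. Skip sonication so that they stay intact and pellet. For E. coli, rock in 4 mL of the mild detergent reagent B-PER per gram of cells for 15 minutes at room temperature, adding lysozyme and nuclease to all samples if needed, then spin above 20,000 × g for 10 minutes. To reduce aggregation, express at 18 to 20 °C with less inducer.
2. Aggregates form during handling. Marginally stable variants suffer from heating, foaming and concentration. Keep samples cold and dilute, with 150 to 300 mM NaCl and 5 to 10% glycerol, at least one pH unit from the pI. Add 1 mM TCEP if there are exposed cysteines.
3. The protein is bound to nucleic acid or membrane fragments. This is more likely for positively charged or hydrophobic variants, and a high A260 in the void peak points to nucleic acid. Treat with nuclease and magnesium, then raise NaCl to 500 mM.
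4. The protein adsorbs to the filter. This would not explain the void peak, but can add to the losses. Use low-binding PES or PVDF, and avoid cellulose nitrate.

To tell them apart, spin fresh lysate from one good and one bad variant at 100,000 × g for 30 to 60 minutes, measuring fluorescence before and after. Colour that pellets indicates aggregates or membrane association. If the cleared sample loses colour on immediate filtration, suspect adsorption, whereas a void peak that returns overnight means aggregation is continuing. Without an ultracentrifuge, run a native gel and image it unstained, looking for fluorescence trapped in the well.

For future comparisons, rank by the fraction of fluorescence that B-PER extracts. This may not separate every set of variants, so first lyse a good and a bad one both ways, with mEGFP to confirm complete lysis. Gently extracted protein can still be aggregated, so for finalists, score the fraction of total lysate fluorescence that elutes at the expected SEC volume, using matched concentrations. If a variant still aggregates after these changes, the tendency is probably intrinsic, so drop it or revert its new hydrophobic surface substitutions.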